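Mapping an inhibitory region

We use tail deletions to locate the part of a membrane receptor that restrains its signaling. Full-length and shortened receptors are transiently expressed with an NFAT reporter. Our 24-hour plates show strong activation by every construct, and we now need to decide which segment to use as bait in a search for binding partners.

1. Before choosing bait, repeat the assay with lysis about 9 hours after transfection. By 24 hours, saturation can erase a threefold advantage, even when signaling is indirect.
2. Alternatively, dilute the receptor plasmid twofold repeatedly, down to about 6 ng per well of a 24-well plate, balancing with empty vector. Less receptor leaves room for differences to show.
3. Confirm that signals exceed background and still grow with time or dose, because suitable conditions vary.
4. Select the segment whose deletion most raises activity there, since ties at the ceiling exclude nothing.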